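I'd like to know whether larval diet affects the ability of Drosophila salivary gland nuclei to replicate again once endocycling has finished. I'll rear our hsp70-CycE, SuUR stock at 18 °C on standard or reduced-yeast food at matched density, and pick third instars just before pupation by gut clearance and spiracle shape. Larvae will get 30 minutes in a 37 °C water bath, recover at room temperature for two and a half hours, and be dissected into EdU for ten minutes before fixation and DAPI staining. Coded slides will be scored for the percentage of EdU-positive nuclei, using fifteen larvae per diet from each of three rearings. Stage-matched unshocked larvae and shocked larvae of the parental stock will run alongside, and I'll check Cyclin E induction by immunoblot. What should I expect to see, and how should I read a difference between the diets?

Unshocked glands should show few or no labelled secretory nuclei at this stage, and the shocked parental stock should look similar. A Cyclin E pulse will probably drive a substantial fraction into DNA synthesis, although I cannot confidently predict the percentage or which diet will respond more. Diploid imaginal ring cells can label on their own, so they are not part of the count.

The most obvious way to get a misleading difference is for reduced yeast to delay the end of endocycling, leaving normal S phases that look like re-entry. Staging by gut and spiracles limits that risk, and unshocked larvae from each diet test it directly. Heat stress alone could provoke labelling, but that would appear in the parental stock. Poorly fed larvae might also make less Cyclin E, mimicking less responsive nuclei, which is what your immunoblot comparison addresses. Their nuclei may have lower ploidy and dimmer EdU signal, but replicating polytene nuclei are usually bright enough that a positive or negative call should survive this.

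Timing is a limit on interpretation, since a single pulse cannot fully separate fewer nuclei responding from nuclei responding later. Polytene S phases last hours, so small shifts should matter little, and either outcome would still be an effect of diet on the response. Likewise, labelling shows renewed synthesis without establishing a complete extra round.

I would run the experiment as designed. Calculate a percentage per larva and compare the diets within each rearing, treating the three rearings as your replicates. If the controls are near zero and induction is similar, a consistent difference means that diet alters how readily these nuclei resume replication by two and a half hours after the shock. If the difference instead tracks unshocked labelling or Cyclin E levels, attribute it provisionally to developmental timing or induction strength.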